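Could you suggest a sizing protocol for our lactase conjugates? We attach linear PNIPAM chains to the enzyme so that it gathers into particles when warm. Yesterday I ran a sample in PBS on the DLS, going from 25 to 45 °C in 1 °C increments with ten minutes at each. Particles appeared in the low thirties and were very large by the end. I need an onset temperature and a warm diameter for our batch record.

Your conjugate spent about two hours above its transition in salt. Uncrosslinked PNIPAM forms larger particles when warmed slowly, and in PBS it can keep aggregating for hours, so your final diameter may largely reflect the schedule.

Take a fresh aliquot at the same concentration and collect five readings at 25 °C. Go straight to 45 °C at 10 °C/min or faster, noting the rate the liquid achieves. After about 30 seconds, collect five more, roughly 10 seconds apart. Do not wait for a rising diameter to level off, because the rise may be aggregation. Run a control in water to see how much the salt contributes.

Cool to 25 °C and check that the starting distribution returns, aiming for three to five cycles. If it does not, use fresh aliquots, since precipitates can need long cold storage to redissolve.

Get the onset from a separate run with 1 °C steps between 30 and 36 °C. In the batch record, give the warm diameter with its heating rate, medium, distribution weighting and time since heating.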